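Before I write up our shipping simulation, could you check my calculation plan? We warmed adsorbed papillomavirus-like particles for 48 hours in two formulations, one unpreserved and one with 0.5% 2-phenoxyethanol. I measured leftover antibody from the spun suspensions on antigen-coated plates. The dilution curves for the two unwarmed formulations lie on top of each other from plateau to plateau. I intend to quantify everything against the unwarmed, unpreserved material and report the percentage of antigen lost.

Your plan is sound. A shared calibrator misleads when a preservative carried into the wells changes the response, as thimerosal can by reducing the highest signal and altering the steepness. In that event, each formulation needs its own unstressed control. You used 2-phenoxyethanol, and, decisively, your two unwarmed curves coincide throughout their range. A second calibrator would simply give you the same parameters again.

Go ahead and fit a four-parameter logistic model to the unwarmed, unpreserved series, using nominal antigen concentration on the horizontal axis. Keep its two asymptotes and slope for all warmed samples from that run, and solve for each midpoint. The percentage lost is 100 × (1 − calibrator midpoint/sample midpoint).

Look over the residuals to make sure the warmed samples retain that shape. As usual, each formulation should give 80–120% recovery on known dilutions and a relative standard deviation of 20% or less. Flag anything below your quantification limit. If one formulation then shows a greater loss than replicate variation can explain, you can interpret it as poorer stability under your shipping conditions.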